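A hasty reader credits the donor with every innate lymphoid cell found after marrow is transplanted into mice supposedly lacking them. Yet the hosts' lungs retain a few immature cells that satisfy common marker definitions, so marrow that makes none can appear productive.

Likewise, a fluorescent reporter for zebrafish pacemaker cells also lights up cells of the heart's outer covering. In one double mutant these gather on and within the atrial wall, suggesting that missing pacemaker tissue has expanded. Both labels, carried into unfamiliar circumstances, collect cells that their names never allowed for.

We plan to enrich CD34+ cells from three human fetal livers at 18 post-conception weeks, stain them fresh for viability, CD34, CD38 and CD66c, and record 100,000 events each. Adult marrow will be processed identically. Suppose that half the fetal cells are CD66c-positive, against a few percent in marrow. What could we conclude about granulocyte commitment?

Here one antigen assigns a fate, on the strength of its behaviour in another tissue at another age. Any additional cells that carry it will swell the count. Fetal stem cells could enter this gate just as host cells enter the donor tally, or covering cells the pacemaker domain, making the liver seem far more committed than it is.

We could conclude only that expression differs. CD66c, like CD33, is widespread on second-trimester liver CD34+ cells, so it cannot be treated as a rare granulocyte marker or a safe depletion target. Add CD45RA, CD90 and CD49f, block Fc receptors, and set thresholds with fluorescence-minus-one controls on fetal cells. For each donor, plot CD66c within the CD34+CD38−CD45RA− population, especially where CD90 and CD49f coincide. Report intensity and percentage, and claim commitment only after sorting and functional testing.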